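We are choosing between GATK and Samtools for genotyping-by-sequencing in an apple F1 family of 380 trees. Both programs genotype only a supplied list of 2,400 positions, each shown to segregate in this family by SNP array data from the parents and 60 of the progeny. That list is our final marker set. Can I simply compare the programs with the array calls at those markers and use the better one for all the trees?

Most people would start with concordance at the shared markers, and here that is the right choice.

Such a comparison misleads when callers discover their own variants. A program that overcalls heterozygotes can then turn many monomorphic positions into false SNPs that never enter the shared set. Your programs report only positions already known to segregate, so there is no hidden monomorphic output to audit. The markers you test are the markers you will use.

Match sample identities and allele coding between the array and the VCFs. For each program, apply a series of genotype quality cutoffs. At each one, calculate discordance as mismatching genotypes divided by genotypes called on both platforms, and record the call rate. Compare discordance at similar call rates, because the two quality scales differ. The array will reveal both false heterozygotes and false homozygotes, although it makes occasional errors itself.

Take the program and cutoff with the lowest discordance at a call rate you can accept, and apply them to all 380 trees.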